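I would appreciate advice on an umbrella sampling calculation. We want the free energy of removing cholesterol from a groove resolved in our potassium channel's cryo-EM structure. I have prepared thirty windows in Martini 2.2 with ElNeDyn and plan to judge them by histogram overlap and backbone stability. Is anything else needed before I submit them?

Check that the groove keeps its shape in every window. The network holds only backbone beads, so an inward side chain can swing into the vacated site and distort the profile despite excellent overlap. Run pilots and compare bulky residues' distances to the core with the mapped cryo-EM model. Where a persistent flip contradicts both experimental and atomistic orientations, reset the residue and restrain that internal distance identically in all windows, including production. How often channels suffer this is unknown, so add nothing if the side chains stay put.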